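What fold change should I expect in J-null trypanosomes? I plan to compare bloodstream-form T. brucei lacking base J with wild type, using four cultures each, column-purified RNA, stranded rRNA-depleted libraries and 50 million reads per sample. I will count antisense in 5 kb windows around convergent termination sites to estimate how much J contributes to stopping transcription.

Best answer: That depends on what else shares a window with the RNA that responds. Whenever a measurement includes plenty of unaffected material, the fold change slides toward one. Lifespan researchers see this when a diet reduces early deaths in worms, but a test covering all ages finds little.

For you, the response shows up in poly(A)-selected antisense, while your libraries will contain 10–100 times more baseline antisense than poly(A) libraries would. Expect almost no change, probably because of that excess. It would be easy to conclude, wrongly, that J is redundant.

Split each sample and add a stranded oligo(dT)-selected library, which does reveal peaks near termination sites after J loss. Use reads per million mapped reads, and take mutant-to-wild-type ratios within each preparation. Making both is worthwhile because depletion detects a different defect, the unit-wide rise seen after histone H4v loss, which selection nearly misses. If you can afford only one for your J question, make it poly(A).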